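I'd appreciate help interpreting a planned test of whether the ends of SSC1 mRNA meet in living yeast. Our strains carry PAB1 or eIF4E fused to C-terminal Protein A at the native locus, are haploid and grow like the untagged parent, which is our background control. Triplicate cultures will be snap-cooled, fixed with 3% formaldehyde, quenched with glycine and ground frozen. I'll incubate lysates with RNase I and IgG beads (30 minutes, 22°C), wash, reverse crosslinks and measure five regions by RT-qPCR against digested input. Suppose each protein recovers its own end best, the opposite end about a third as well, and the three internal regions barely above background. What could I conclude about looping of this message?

If I imagine this pattern proving misleading, which step would my controls have missed? Incomplete digestion could let one end drag the other along, but that would also recover the intervening RNA, and all three internal regions are near background.

The less visible step is the 30 minutes in lysate, when a tagged complex might pick up an end fragment from another message. The untagged strain wouldn't reveal that. However, exchange would have to deliver a third as much RNA as the protein's own binding site does, after fixation, quenching and dilution, and the new contacts would have to survive washing. I think that is unlikely to explain most of the signal. Mixing tagged cells with untagged cells carrying sequence-marked SSC1 before grinding would measure it if needed.

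Could the Pab1 tag obstruct the bridge? Pab1 contacts eIF4G through its RRM2 region, far from the C-terminus in sequence, and the eIF4E strain, whose Pab1 is untagged, gives the same ratio. Any obstruction looks small.

I would conclude that the two ends of SSC1 mRNA are physically associated in at least some molecules in vivo, as a closed loop predicts. I wouldn't read one third as the looped fraction, because recovery also depends on crosslinking efficiency, bridge survival and each protein's occupancy.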